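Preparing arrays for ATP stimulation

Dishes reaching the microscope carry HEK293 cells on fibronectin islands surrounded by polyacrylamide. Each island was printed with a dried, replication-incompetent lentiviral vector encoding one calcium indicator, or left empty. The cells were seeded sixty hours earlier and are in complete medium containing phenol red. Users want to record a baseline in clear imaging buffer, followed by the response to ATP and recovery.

Wash and perfuse these dishes as usual. Rinsing can spread constructs between islands at seeding, when dried vector or newly settled cells may be dislodged. These cultures are sixty hours old, and established arrays tolerate both medium exchange and perfusion.

1. Inspect the islands for flat, attached cells. Record today, because by day four HEK293 cells form mounds that lift easily.
2. Remove the medium from the dish edge and rinse gently with warm imaging buffer. This clears serum and phenol red, which can raise the background.
3. Add fresh buffer promptly so that the cells do not dry.
4. Start steady perfusion and wait for a stable baseline, since a change in flow can itself trigger calcium signals.
5. Apply ATP through the line, then return to plain buffer so that recovery can be followed.
6. Confirm that empty islands have few fluorescent cells and that each expressing island responds as a unit. Occasional cells relocate on any array, so give less weight to pixels that disagree with their island before averaging.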